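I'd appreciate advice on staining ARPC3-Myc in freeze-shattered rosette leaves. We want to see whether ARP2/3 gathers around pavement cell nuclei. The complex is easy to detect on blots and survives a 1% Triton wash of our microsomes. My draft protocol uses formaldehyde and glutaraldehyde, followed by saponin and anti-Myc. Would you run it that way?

I would add MBS crosslinking first. Despite your microsome result, ARP2/3 can escape aldehyde-fixed cells, and saponin is unproven protection.

Use room-temperature PIPES/EGTA/magnesium buffer, pH 6.9, with 0.05% Triton and no Tris, glycine or thiols. Incubate leaves for 20 minutes with freshly diluted 400 µM MBS. Follow with one hour in 200 µM MBS plus 2% formaldehyde and 0.5% glutaraldehyde. After washing and shattering, 0.1% Triton is acceptable for permeabilization.

Evidence is limited and qualitative, so include MBS-free and untagged controls, co-staining actin to confirm antibody entry.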